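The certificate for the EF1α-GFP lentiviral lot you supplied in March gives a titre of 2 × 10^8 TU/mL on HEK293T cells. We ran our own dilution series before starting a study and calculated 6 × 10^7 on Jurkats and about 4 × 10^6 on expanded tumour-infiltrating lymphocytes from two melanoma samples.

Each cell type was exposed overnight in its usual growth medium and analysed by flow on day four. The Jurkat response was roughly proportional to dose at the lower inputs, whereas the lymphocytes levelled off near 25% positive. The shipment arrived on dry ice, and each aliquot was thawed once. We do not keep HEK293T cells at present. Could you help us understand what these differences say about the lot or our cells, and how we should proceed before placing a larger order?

Your results are consistent with a sound lot and lymphocytes that are harder to transduce. Functional titre depends on the cells and conditions, and a roughly threefold difference between HEK293T and Jurkat assays in different laboratories is unremarkable. Your Jurkat result makes substantial shipping damage unlikely, so there is no need to obtain HEK293T cells.

The plateau near 25% suggests that only some of the lymphocytes were permissive, in which case more vector alone will help little. Any titre calculated from those points will also be an underestimate, so use only dilutions where the response is proportional to dose.

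The likeliest cause is activation state. VSV-G pseudotyped vectors enter mainly through the LDL receptor, which is low on T cells that have not been stimulated recently. Try CD3/CD28 restimulation 24 to 48 hours beforehand with your usual IL-2, or transduce earlier in expansion. The next possibility is poor contact between vector and cells, which RetroNectin or an enhancer such as LentiBOOST can improve, together with a spin at 800 to 1,000 g for 60 to 90 minutes at 32°C. Finally, if viability or yield falls at the highest inputs, reduce the dose or shorten exposure to about six hours.

To separate these, test both samples with and without restimulation, each with and without enhancer plus spin. Use 100,000 cells per well at MOIs of 1, 5 and 20 based on your Jurkat titre, which takes about 350 µL of vector for single wells. Include untransduced cells and a Jurkat control. Read GFP on days four and seven, gating live CD3 cells and examining CD4 and CD8 separately. If the Jurkat titre has dropped markedly, send us the lot number and flow files.

If restimulated cells still transduce poorly, you could replace the enhancer and spin with a 24-hour transduction in medium thickened to about 3 centipoise with methylcellulose. This may prolong contact between vector and receptor, but cannot make up for a missing receptor. It is not well established for T cells, especially from tumours, so run ordinary medium alongside.

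Please hold the larger order until this pilot is done, then size it from the best condition, adding about 20% and requesting a single lot. If the plateau persists, sorting GFP-positive cells before rapid expansion is usually more economical than increasing the dose.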